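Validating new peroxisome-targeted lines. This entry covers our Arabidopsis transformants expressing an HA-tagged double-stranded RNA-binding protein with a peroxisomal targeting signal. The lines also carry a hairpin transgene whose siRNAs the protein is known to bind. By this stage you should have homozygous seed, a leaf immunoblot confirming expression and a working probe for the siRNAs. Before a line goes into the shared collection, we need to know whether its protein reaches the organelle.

Most people would first blot equal amounts of leaf extract and peroxisomes, expecting HA enrichment. That can fail a good line. An HA fusion may be abundant in extract and deliver RNA efficiently while leaving almost no peroxisomal band, even with a protein-specific antibody. Base acceptance on siRNA delivery.

1. Grow matched lines with and without an exposed signal at the extreme C-terminus, so that delivery can be attributed to targeting. Include an untagged version if an antibody exists. Otherwise keep the tag minimal, since tagging may reduce what remains inside.
2. Process about 20 grams of fresh leaves per line in parallel. Never freeze them, because freezing damages organelles. Take RNA and protein from every preparation so that the results correspond.
3. Use separate blots for hydroxypyruvate reductase and the fusion, and **load more peroxisomal protein for the fusion**. A load that suits the plentiful marker may reveal nothing else. Set the amount with a loading series and record the difference.
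4. Probe for the siRNAs across biological replicates. **They should appear in peroxisomes only in the targeted line.** Verify their presence in both total extracts and comparable marker recovery, which excludes unequal supply or yield.
5. Accept a line that delivers, even with a weak or absent band. When neither cargo nor fusion is detectable, record import as unproven and consider whether folding hides the C-terminus.
6. Compare the cargo with an immunoprecipitate of the untargeted protein bearing the same tag. Extra RNAs may appear in peroxisomes, probably because they accumulate and remain enclosed. Check for other RNA-binding carriers by immunoblot or mass spectrometry.

Validate every fusion individually, because the supporting evidence is narrow and neither degradation nor export has been shown to explain the faint bands. The assay suits cytoplasmic proteins whose small RNA cargo survives inside. Do not report it as affinity or percentage import.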